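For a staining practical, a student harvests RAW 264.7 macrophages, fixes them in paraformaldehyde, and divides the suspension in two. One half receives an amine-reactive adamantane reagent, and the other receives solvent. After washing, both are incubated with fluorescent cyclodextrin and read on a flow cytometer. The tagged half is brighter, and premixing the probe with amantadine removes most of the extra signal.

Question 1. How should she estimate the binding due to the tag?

Subtract the solvent sample's fluorescence from the tagged sample's fluorescence. The amantadine competition supports reading this difference as host-guest binding.

Question 2. When would such a comparison mislead?

It misleads when living macrophages respond to adamantane. Growing RAW 264.7 cells with Ac4ManNAda raises CD11b, CD86 and F-actin without cyclodextrin, so tag-only and sugar-only controls become necessary.

Question 3. Does she need those activation controls?

She does not. Her cells were fixed before they met adamantane and could not respond to it. The ordinary subtraction stands.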